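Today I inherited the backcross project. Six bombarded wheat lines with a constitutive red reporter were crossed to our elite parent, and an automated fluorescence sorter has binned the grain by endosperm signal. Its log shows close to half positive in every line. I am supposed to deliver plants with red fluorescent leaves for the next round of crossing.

The sorter reads endosperm, but I owe them leaves. However precise it is, neither its 1:1 split nor the constitutive promoter guarantees that embryos express the insert. I should anticipate roughly a tenth fewer plants, possibly none from some line, though that guide is uncertain for mature grain.

For each line, I'll germinate embryo halves from both bins and match every seedling to its endosperm reading. The share of positive grains giving red seedlings, multiplied by the positive bin count, is my forecast. I'll hold all six lines meanwhile and choose parents by leaf fluorescence.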